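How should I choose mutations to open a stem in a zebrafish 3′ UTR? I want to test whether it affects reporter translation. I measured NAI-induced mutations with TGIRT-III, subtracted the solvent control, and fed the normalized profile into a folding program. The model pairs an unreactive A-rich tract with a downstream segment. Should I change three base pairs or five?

First check that the stem exists. With NAI and TGIRT-III, adenine can show the smallest mutation increase, despite its strength in other SHAPE protocols, so your program may have paired an open tract. Refold without adenine constraints, and see whether the proposed partner's C, G and U residues are also unreactive. Evidence for this bias is limited, so compare treated-minus-control rates across bases at accessible, unpaired rRNA positions probed the same way. If adenine lags there, suspect the assay. Design mutants only if the stem has support beyond those quiet adenines.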